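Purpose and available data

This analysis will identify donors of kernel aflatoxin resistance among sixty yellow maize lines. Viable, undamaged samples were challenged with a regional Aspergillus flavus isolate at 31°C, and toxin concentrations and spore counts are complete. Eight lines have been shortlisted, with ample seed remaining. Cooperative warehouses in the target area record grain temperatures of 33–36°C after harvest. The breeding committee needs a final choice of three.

Selection will depend on a further assay at warehouse temperature. Although 31°C favours toxin production, it need not be the hardest test of the host. At 35°C the fungus remains productive, and a resistant line can accumulate as much aflatoxin as a susceptible one. The evidence is too narrow to predict which lines will do so.

The eight finalists and both checks will be incubated concurrently at 31°C and 35°C under otherwise identical conditions, with three replicates in each of two runs. We will model log toxin using line, temperature and their interaction, with run as a block. Each line's score will be the larger of its two means, and the lowest scores will be preferred. Should none withstand heat, we will widen the search.

Checks must separate at 31°C, but convergence at 35°C will not invalidate a run. Killed kernels will accompany both treatments. A rise confined to living kernels will suggest failing resistance, whereas little toxin in killed kernels will suggest fungal suppression. Spore counts will be analysed separately because sparse sporulation does not guarantee low toxin.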